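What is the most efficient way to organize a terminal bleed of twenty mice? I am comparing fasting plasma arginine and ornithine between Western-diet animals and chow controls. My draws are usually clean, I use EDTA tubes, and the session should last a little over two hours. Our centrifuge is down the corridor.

Most people would ice the tubes and spin them together, but two hours on ice can leave mouse plasma arginine below 20 µM and ornithine above 150 µM, even after clean draws. Arginase is probably responsible, and the shift can dwarf your diet effect. Move the centrifuge to your bench, spin each tube immediately, and quick-freeze its plasma for storage at −80°C. Stagger the mice or get a helper. The evidence is preliminary, so test any unavoidable wait first by splitting blood into immediately spun and held portions.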